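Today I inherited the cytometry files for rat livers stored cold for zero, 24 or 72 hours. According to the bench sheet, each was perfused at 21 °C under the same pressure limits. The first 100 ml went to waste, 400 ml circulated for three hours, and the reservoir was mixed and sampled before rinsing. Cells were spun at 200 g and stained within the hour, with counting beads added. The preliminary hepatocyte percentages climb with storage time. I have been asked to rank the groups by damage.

These tubes came from the mixed reservoir at the end of three hours, which settles my main question about them. I would worry if they held the first effluent. In that fraction, severely injured livers can look much better than moderately injured ones, because their intact hepatocytes come out later. Here the later cells had time to accumulate, and no rinse had replaced the fluid. I can read a higher share as more injury and do the ordinary analysis.

First, I will apply the same gates to every file, keeping whole nucleated cells and excluding debris. The preparation was prompt and uniform, so I see no handling difference to account for.

Second, I will count ASGR1-positive events that are negative for both CD45 and SE1. I will label them presumed hepatocytes, since their identity rests on markers.

Third, I will calculate 100 × hepatocytes / all nucleated cells for each liver. Duration and pressure limits match, so the values are comparable.

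Fourth, I will use the beads and recorded volumes to obtain absolute counts. Stored livers can release fewer cells overall, particularly leukocytes, and I want readers to see how much of the rise comes from the denominator.

Fifth, I will plot every liver with its group mean and spread, and rank the groups. Some scatter within a storage time would not surprise me.

Finally, I will request the routine perfusion records and check that the share rises with aspartate aminotransferase and falls with bile production and oxygen uptake. That is worth doing for any assay with so little validation behind it.

If the preliminary order survives consistent gating, I will report fresh livers as least injured and 72-hour livers as most injured, without declaring any single organ viable. I need no new perfusions or additional fractions.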